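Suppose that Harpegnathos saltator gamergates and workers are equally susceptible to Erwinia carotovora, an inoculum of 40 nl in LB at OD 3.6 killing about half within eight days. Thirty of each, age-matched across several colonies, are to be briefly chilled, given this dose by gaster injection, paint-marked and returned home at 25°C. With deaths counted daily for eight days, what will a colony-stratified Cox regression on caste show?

I first wonder whether the handling could kill ants by itself, since the regression counts every death regardless of cause. Gamergates have active ovaries filling more of the gaster, so a puncture might plausibly hurt them more. But these are large, robust ants, roughly a couple of centimetres long, and 40 nl is well under one percent of their body volume. Brief chilling and a paint dot are ordinarily well tolerated, and both castes receive them. To push the hazard ratio to two, handling would have to raise one caste's mortality from about 50% to 75%, which means killing half of those that would otherwise survive. I would expect a few handling deaths at most. Sterile LB injections would measure that share, but I don't expect it to change the comparison.

Next I consider the return home. Gamergates might receive more care, and they live much longer than workers. Yet workers normally live for months, so background mortality over eight days should be small beside an infection killing half. A short absence is also unlikely to cost a gamergate her status, and I see no strong reason for nestmate care to produce a large difference against bacteria already inside the body. Stratification handles differences between colonies, provided each contributes both castes.

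That leaves about 30 deaths, roughly 15 per caste. The standard error of the log hazard ratio would be roughly the square root of 1/15 plus 1/15, or 0.37, and perhaps slightly more after stratification. Daily counts will produce ties, which Efron's method handles adequately.

I expect overlapping survival curves ending near 50%, and a caste hazard ratio near 1 that is most likely nonsignificant, with a rough 95% interval of 0.5 to 2. Chance could easily put the estimate at 0.7 or 1.4. That would correctly reflect equal susceptibility, although it could not exclude a modest difference.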